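A muscle biologist would naturally assume that barium chloride destroys fibres and spares the stem cells that repair them. It kills stem cells too, and large injections delay division among the survivors. Activation looks slow, although later repair seems normal.

Neuroscientists customarily wait three weeks for a virally delivered calcium indicator to accumulate. With one indicator, certain mouse cerebellar neurons near the injection can degenerate sooner, for unknown reasons. In both fields, a routine exposure exceeds what the measured cells tolerate.

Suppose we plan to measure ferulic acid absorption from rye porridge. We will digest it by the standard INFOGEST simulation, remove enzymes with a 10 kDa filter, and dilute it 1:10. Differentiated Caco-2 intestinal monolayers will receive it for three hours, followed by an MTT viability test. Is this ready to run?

Here the routine exposure is the digest, and the vulnerable support is the cell sheet. Like successful muscle repair, a good MTT result offers false comfort. Unlike the lost neurons, these cells can stay alive while their barrier leaks, exaggerating absorption, so counting survivors won't help.

That can happen with 10 kDa filtrate at 1:10, although reports from other laboratories are mixed. Switch to 3 kDa, which generally preserves the barrier at 1:10. Pilot porridge and water digests for the full three hours, measuring electrical resistance before and after. Proceed when both viability and the after-to-before resistance ratio reach 80% of medium-only controls, and dilute further otherwise.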